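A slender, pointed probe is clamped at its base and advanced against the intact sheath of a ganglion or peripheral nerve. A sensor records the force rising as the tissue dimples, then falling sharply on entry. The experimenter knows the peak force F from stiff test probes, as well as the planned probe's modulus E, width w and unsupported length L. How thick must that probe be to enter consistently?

Force rises until it reaches either the puncture force F or the buckling load P = π²EI/(KL)². Entry therefore requires P > F.

The factor K describes the end restraints. A tip held laterally gives the familiar K = 0.7. However, a rounded sheath lets even a sharp point slide, and mobile tissue can follow a point that has caught. Either motion pushes K toward the fixed-free value of 2. Since any attempt might lose restraint, consistent entry requires designing for K = 2.

Substituting I = wt³/12, with t the smaller dimension, gives

t > [48FL²/(π²Ew)]^(1/3).

Relative to pinning, the required stiffness rises by (2/0.7)², about eight, and thickness by its cube root, about two. Thus a probe with a fivefold pinned margin may buckle at only 0.6F.

Because F grows with thickness, update it and solve again, then add margin for scatter and tolerance. This mechanism is partly inferred from limited work on excised ganglia, so check it by comparing buckling loads in fresh tissue with predictions for K = 0.7, 1 and 2.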